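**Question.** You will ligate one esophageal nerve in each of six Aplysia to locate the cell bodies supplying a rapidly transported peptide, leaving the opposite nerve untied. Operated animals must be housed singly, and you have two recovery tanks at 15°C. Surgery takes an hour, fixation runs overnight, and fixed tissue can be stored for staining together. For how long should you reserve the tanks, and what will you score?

**Model answer.** Differences in peptide content between animals are no obstacle, because each carries its own control nerve.

The booking depends on a waiting period that is easily inferred from the wrong, faster process. When observation ends before a lag does, a real effect goes down as a negative. Thus the drug Yoda1 seems not to dehydrate red cells in culture medium if sampled on the half-hour schedule that works in saline, although it does so hours later.

Here, transport speed suggests one day per pair and a three-day booking. That would probably consume all six animals without locating anything.

Limited experience with this nerve indicates that staining is unchanged at 24 hours and inconsistent at 48, so each pair needs 72 hours. Reserve at least nine days, operating on days 0, 3 and 6 and fixing on days 3, 6 and 9. Accumulation at the tie may never appear, so score loss of staining, which probably reflects degeneration, in each segment against the control nerve. The segment that fades is the one disconnected from most of the cell bodies.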